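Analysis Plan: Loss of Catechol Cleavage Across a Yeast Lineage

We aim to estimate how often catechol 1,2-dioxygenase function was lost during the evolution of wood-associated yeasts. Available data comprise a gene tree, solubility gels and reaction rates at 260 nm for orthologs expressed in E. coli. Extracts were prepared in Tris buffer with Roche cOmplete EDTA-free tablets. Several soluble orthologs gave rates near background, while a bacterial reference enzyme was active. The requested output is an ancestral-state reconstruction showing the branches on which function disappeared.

Rates near background arise both when a gene encodes an inactive protein and when preparation disables a working one. The tablets used here can suppress more than nine tenths of a yeast catechol dioxygenase's activity. Mapping the present scores could therefore turn inhibitor sensitivity into apparent evolutionary loss. How widely relatives share this sensitivity is unknown, and the bacterial reference may respond differently.

1. We will recode every weak result as inconclusive.
2. We will regrow those clones, split each pellet, and lyse cold with and without cocktail, omitting EDTA. Extracts will be assayed promptly and never frozen, because storage can also create false negatives.
3. We will measure rates with 0.5 mM catechol in 50 mM Tris-HCl, pH 7.5, at 25°C, subtracting the empty-vector rate.
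4. We will return cocktail to a portion of each inhibitor-free extract at the original concentration and contact time. Recovery followed by suppression confirms interference, and that ortholog will be scored functional.

Persistent negatives will undergo iron, tag and substrate checks. Only then will we reconstruct ancestral states, coding unresolved genes as unknown.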